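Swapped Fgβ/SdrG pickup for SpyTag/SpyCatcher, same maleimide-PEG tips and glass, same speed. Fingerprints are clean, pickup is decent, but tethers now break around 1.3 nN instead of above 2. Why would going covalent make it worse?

My best bet is that the thiol-maleimide anchors are breaking, rather than the Spy isopeptide bond. A covalent handle only moves failure to the next weakest link, and the maleimide adduct is considerably weaker with its succinimide ring closed than after hydrolysis has opened it.

The same chemistry held above 2 nN before, probably because of its loading history. Stretching promotes ring opening, and SdrG lets go and rebinds, so surviving anchors, especially on the tip, are loaded repeatedly and strengthen as you measure. Weak ones drop out early. With Spy, each tether goes to failure on its first pull, with its rings mostly still closed. A drop is therefore what I'd expect on untreated anchors, though the cause needs checking. Older or more alkaline SdrG preparations could have been more hydrolysed, too.

First, compare the fingerprint unfolding forces between runs. If they also fell by about a third, the problem is calibration, so remeasure the sensitivity and spring constant and rescale. Clean length increments alone won't exclude that.

If they match, couple the proteins as usual, rinse, and soak both tip and glass in 50 mM borate at pH 8.5 to 9 overnight at room temperature, provided the proteins tolerate it. One untreated end can limit the whole tether. Run an untreated pair alongside, comparing median and upper-percentile rupture forces at matched loading rates. A shift to higher forces implicates the maleimide. For sensitive proteins, couple and hydrolyse a short peptide first, then add the protein by sortase. You could also try pre-stretching each tether below its rupture force, though that may not open enough rings to help.

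If nothing shifts, hydrolysis may be incomplete or another link may be weak, so run SdrG on the same batch of tips and glass. Early failure there points to poor silanisation, so remake the surfaces with fresh silane and cure them. If SdrG still exceeds 2 nN, check the Spy constructs for a different attachment site or a noncovalent link in the load path, and confirm that they form a boiling-resistant adduct on SDS-PAGE. Amide coupling at both ends is the fallback for the anchors.

Expect pickup to fade with Spy regardless, as each rupture leaves a spent partner behind. Unless you need a permanent connection, I'd return to Fgβ/SdrG for high forces, since it regenerates after each pull and gives the anchors a chance to strengthen.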